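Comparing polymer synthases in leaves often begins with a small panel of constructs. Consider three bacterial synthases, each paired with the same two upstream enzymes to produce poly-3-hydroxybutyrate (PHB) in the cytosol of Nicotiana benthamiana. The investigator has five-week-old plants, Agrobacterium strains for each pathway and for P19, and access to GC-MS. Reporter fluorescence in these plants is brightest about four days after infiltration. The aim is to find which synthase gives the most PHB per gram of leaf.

Set the harvest for day 13, and re-infiltrate the same leaf areas on day 5. The brightest day is a poor guide to sampling, because cytosolic PHB gathers slowly as expression declines. At days 3–5, all three synthases may appear inactive, so an early harvest intended to limit toxicity can defeat the comparison.

Begin with equal mixtures of pathway and P19 strains, each at an OD600 of 0.5. Use about ten biological replicates per synthase, add pathway-free controls and mark the treated areas. Prepare fresh cultures for the second dose and give it to the controls too. At harvest, record damage and freeze about 100 mg of weighed tissue per sample for GC-MS with an internal standard and pure PHB calibration.

Rank the synthases only when the reference surpasses the controls and the quantification limit. Differences may reflect enzyme stability as well as catalytic activity.

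Little is known about intermediate harvest dates, so any shortening needs a pilot. Plastid-targeted pathways and other products may follow different timing.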